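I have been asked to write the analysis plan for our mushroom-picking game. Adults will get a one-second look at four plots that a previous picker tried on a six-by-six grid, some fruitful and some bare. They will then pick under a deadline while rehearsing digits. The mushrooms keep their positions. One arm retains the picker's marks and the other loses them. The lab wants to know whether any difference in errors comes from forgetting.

The bare plots in a demonstration that disappears are what catch my eye. Under those conditions about a seventh of adults routinely retrace every choice, bare plots included, whereas few do with the marks in view. A mean would spread their errors over the whole arm and suggest fading memory, even though a perfect retracing requires every position.

So I need a classification for each player. I'll schedule zero through four fruitful plots equally often, match the arms on timing and instructions, and log fruitful plots skipped apart from bare plots revisited. Anyone who copies the full set on at least 50% of rounds containing a bare plot counts as a habitual copier. Then I'll compare their frequency across arms.

I mustn't exclude them. They might be treating the game as a recall exercise, but they might equally be unable to retain which plots paid. If both arms have very few, I'll give the two error means without claiming forgetting, since imperfect copiers can slip through. Otherwise I'll report the full sample with the copiers also shown separately.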